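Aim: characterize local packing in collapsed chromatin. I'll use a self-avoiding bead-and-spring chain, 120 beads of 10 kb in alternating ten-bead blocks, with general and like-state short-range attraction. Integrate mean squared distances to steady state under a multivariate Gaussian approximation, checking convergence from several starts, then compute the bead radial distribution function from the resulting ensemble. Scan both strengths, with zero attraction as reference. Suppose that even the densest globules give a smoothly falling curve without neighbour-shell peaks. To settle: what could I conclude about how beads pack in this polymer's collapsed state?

Let's follow one pair of beads from the model to the curve. We start with a real excluded core and an attractive well, so in a dense globule the pair could favour contact distance, with a second shell beyond it. Next we replace the distribution of their separation with a Gaussian. The forces still influence its width, but we keep only the mean squared distance. The hole at short range and any preferred spacing are left behind here.

We then integrate to steady state. Agreement between starts tells us that we have solved the approximate equations consistently, but cannot restore that information. Finally, we average over pairs and divide by shell volume. Each pair contributes a term proportional to exp(−3r²/2⟨r²⟩), which is highest at zero separation and falls smoothly. Any sum of these terms also falls smoothly, whatever the attraction strengths. Sampling conformations from the ensemble gives us the same thing.

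Could the approximation also distort the folding states? It could shift densities and transition points, although collapse under strong attraction is physically expected. The loss of shells is much more decisive, because it is complete even if every mean squared distance is correct.

So we can conclude nothing about local packing from the missing peaks, including that it is gas-like or unstructured. We can still use overall size and block segregation as approximate predictions. For packing, we should run Langevin or Monte Carlo simulations of the same 120 beads with explicit potentials. There we would expect an excluded core, a contact peak and probably weaker outer shells in dense globules.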